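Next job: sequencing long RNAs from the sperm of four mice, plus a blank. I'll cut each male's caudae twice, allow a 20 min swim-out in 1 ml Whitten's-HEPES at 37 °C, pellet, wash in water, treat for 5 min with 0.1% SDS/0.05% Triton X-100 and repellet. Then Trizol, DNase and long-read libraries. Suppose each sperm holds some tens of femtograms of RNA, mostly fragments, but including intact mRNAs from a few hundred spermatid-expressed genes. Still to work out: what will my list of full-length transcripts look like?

A somatic cell holds roughly 10 pg of RNA, several hundred times as much as a sperm, so even slight epididymal or blood cell carryover could crowd the list. However, the swim-out leaves most tissue behind, water bursts stray cells, and SDS/Triton lyses the survivors while sperm heads pellet. Little somatic RNA should remain, and the blank will flag reagent contaminants.

At roughly ten million sperm per male, I have a few hundred nanograms of RNA before losses, which is workable for amplified long-read libraries. Most is fragmented, so many reads will be partial, and I'll count a transcript as full length only when reads span its annotated start to its 3′ end. Abundant transcripts should recur in all four mice, while rare ones will drop in and out with depth.

I expect a list of up to a few hundred intact mRNAs, dominated by spermatid-expressed genes, with a consistent core across the four males and essentially nothing in the blank.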